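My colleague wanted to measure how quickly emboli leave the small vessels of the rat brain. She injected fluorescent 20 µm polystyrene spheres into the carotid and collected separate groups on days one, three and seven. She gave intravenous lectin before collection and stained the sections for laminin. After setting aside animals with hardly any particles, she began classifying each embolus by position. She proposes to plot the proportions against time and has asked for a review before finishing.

Keep the schedule and complete the analysis as proposed. Collection over several days becomes a problem when rats receive small fibrin clots, which can disappear from both vessels and surrounding tissue within a day. Such work needs sampling in the first hours and a durable companion particle to prove delivery. Her emboli are polystyrene, which does not dissolve, so they will still be available to score on day seven. Extra hourly groups and a second tracer are unnecessary.

She should assign each sphere to the lumen, the space outside the lumen but within laminin, or the tissue beyond laminin. For each rat, she then divides each count by the total scored and summarizes those proportions by day. Setting aside nearly empty brains is sound, because a lack of durable particles points to failed delivery. She should report how many were excluded.

A week is a suitable span, since most spheres should be intravascular early, with perhaps half leaving or outside by the end. The resulting plot will describe the extravasation of non-degradable emboli.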